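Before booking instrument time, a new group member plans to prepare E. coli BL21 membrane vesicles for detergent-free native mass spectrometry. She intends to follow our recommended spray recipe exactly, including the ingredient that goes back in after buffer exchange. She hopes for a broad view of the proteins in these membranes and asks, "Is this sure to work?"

Yes, for broad coverage of these vesicles the benefit is established, although no particular protein is guaranteed to appear.

1. Finish the buffer exchange first, because it washes out small additives.
2. Set the sample to about 300 μg/mL protein in 500 mM ammonium acetate with 5% (v/v) glycerol, because the customary glycerol-free solution reveals markedly fewer species.
3. Survey using in-source activation, because that alone frees complexes from this mixture.

Whether another percentage would do better is unsettled, but 5% works. Book the session and use it.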